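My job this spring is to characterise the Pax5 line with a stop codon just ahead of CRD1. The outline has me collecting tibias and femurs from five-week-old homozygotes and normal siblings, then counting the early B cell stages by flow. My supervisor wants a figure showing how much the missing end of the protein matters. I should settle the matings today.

Homozygotes won't be enough. Losing CRD1 lifts pro-B cell Pax5 around two- to threefold, while the same allele over a null gives a more normal level and a worse defect. I'll add Δ/+ × +/− matings and examine Δ/−, Δ/Δ, +/− and +/+ together, staining a retained part of Pax5 in matched stages. The surplus probably props up the homozygotes, though having just one copy might itself make Δ/− look too severe. My figure will show both doses with their protein levels, and I'll base the conclusion on where they agree.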